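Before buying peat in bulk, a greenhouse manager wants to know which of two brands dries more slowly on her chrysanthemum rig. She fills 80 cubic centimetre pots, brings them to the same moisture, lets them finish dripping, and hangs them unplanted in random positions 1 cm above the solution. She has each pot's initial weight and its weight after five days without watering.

These pots contain no plants, so the air gap is unbroken. In planted pots, a few roots clinging together can wick solution upward and keep peat very wet, masking its losses. Here there is no such supply, and weight change equals net evaporation.

One gram of water occupies about one cubic centimetre, so the fall in moisture, in percentage points, is 100 × grams lost / 80. Divide by five for the average daily rate, then compare the brands' means and their uncertainty in the usual way.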